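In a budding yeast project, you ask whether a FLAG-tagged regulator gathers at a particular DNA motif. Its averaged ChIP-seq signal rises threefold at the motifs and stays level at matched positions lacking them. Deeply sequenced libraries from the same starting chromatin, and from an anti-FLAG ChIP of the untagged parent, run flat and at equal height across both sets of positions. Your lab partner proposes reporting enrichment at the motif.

**1. When would a rise of this size be misleading?**

It misleads when the sites yield extra DNA before immunoprecipitation. This can create a two- to threefold bump that survives mappability correction while IgG and control positions look flat. That is why ChIP reads per input read are compared between site classes. Even an excess over input can come from an input dip or from nonspecific recovery, notably at active promoters and heavily transcribed genes.

**2. Does anything like that apply here?**

It does not. The starting chromatin is the matched input, and it has neither a bump nor a dip. In R = (motif ChIP/motif input)/(control ChIP/control input), the equal input terms cancel, leaving the plain ChIP comparison. The same antibody also recovers no peak from untagged cells, so the signal depends on the tagged protein.

**3. What should you report?**

Follow your partner's proposal and report roughly threefold average enrichment of the regulator at the motif. Show the profiles together, with the usual check that replicates agree. The average describes the group and does not mean that every copy of the motif is occupied.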